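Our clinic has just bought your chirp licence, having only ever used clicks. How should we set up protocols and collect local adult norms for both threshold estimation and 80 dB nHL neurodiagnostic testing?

I'd use chirps for threshold estimation and keep clicks for 80 dB nHL neurodiagnostic testing. Chirps give a larger wave V at low and moderate levels, but at high levels excitation spreads along the cochlea, and a standard chirp can blur the peaks and lose waves I and III. If your licence includes a level-specific chirp, it is a good alternative at 80 dB nHL once you have normed it alongside clicks.

First, have your inserts calibrated for each chirp, since click reference values don't transfer. Check how the software defines time zero too, because this shifts the latencies. Record from vertex or high forehead to ipsilateral mastoid, with balanced impedances below 5 kilohms.

For thresholds, use narrowband chirps at 0.5, 1, 2 and 4 kHz, or broadband for a quick overall estimate. Start with alternating polarity, about 39 per second, 30 to 1500 Hz filters and a 20 ms window. Descend from 50 dB nHL in 10 dB steps, averaging 2000 to 4000 sweeps, and replicate at threshold. Aim for residual noise below about 25 nV before calling a response absent, and mask for large asymmetries.

For neurodiagnostics, keep your current click settings so that your norms remain valid. Typical values are 11 to 21 per second, 100 to 3000 Hz and two runs of 2000 sweeps, with both polarities stored separately to reveal the cochlear microphonic.

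For norms, recruit at least 20 adults, balanced by sex, with normal tympanograms and thresholds of 20 dB HL or better. Add an older group if that reflects your caseload. Record both stimuli in one session, and set provisional limits at 2.5 standard deviations for I, III and V latencies, interpeak intervals and interaural differences, counting people rather than ears.

Derive threshold corrections from ABR minus behavioural threshold at each frequency, then check them in patients with hearing loss, where the gap is often smaller. Label each norm sheet by stimulus so nobody applies click limits to chirps.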